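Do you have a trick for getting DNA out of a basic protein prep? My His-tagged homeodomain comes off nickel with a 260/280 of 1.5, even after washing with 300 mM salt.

Yes, wash it on the nickel column with 1 M NaCl, then follow with a heparin column. Homeodomains can hold DNA quite happily at 300 mM, whereas the His tag tolerates high salt. Put 1 M NaCl in the lysis buffer too, and wash with about 20 column volumes containing 20 mM imidazole, until A260 reaches baseline. Go to 2 M if it's stubborn, and elute in 500 mM.

You can rescue your current prep the same way. Dilute or dialyse the imidazole to 20 mM or less, bring the salt to 1 M and rebind. For the heparin step, load at around 250 mM NaCl, pH 7.5, and run a gradient to 1.5 M. Heparin competes for the DNA-binding surface, so the DNA mostly flows through. SP resin is a good substitute if that's what you have. Lower the salt just before loading, because the protein may be less soluble without its DNA.

If contamination persists, treat the next lysate with Benzonase at about 25 U/mL with 2 mM magnesium chloride for 30 to 60 minutes, which also deals with RNA. Do this at 150 mM salt or below, since high salt inhibits the enzyme, then raise it to 1 M to release the protected fragments. The fallback is to stir neutralised polyethyleneimine into the lysate to about 0.1% in 1 M NaCl and spin out the nucleic acid. Follow that with ammonium sulfate precipitation of your protein, since leftover polymer interferes with the columns.

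Aim for a 260/280 of about 0.6 to 0.7, checking fractions before you pool and blanking against matching buffer, as imidazole can contribute absorbance. Remeasure your yield afterwards, because the DNA will have inflated your A280 considerably.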